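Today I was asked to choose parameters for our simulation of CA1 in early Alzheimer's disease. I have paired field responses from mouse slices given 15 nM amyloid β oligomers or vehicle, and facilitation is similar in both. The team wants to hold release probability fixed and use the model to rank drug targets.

First I need FM1-43 or pHluorin measurements at our dose. Similar facilitation cannot justify fixing release, which can climb with a little oligomer and drop with more. Receptors of the AMPA type that are desensitized at rest might obscure a climb. That idea is unreplicated, and labs dispute whether desensitization normally cuts facilitation, so our slices need checking.

I will also request supporting recordings with 100 µM cyclothiazide in both arms, and time-matched recordings without it to isolate its effect. Until then, release stays a free parameter and the ranking stays provisional.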